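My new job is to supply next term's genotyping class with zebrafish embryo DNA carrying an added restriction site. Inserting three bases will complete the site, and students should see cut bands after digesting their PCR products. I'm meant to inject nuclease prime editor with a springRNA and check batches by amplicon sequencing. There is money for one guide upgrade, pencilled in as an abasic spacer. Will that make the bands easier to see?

Band strength depends on how much of the whole PCR product cuts, so I want exact reads over all reads. A spacer would give me fewer scaffold insertions and a cleaner-looking edited fraction, but no detectable increase in exact ones. I can't budget on brighter bands from that.

A short homology arm multiplies exact insertions severalfold, likely by pairing with the target to set the far junction. I'll spend the money on a pegRNA with a 14-nt arm and pick the class batches by their exact share of total reads.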